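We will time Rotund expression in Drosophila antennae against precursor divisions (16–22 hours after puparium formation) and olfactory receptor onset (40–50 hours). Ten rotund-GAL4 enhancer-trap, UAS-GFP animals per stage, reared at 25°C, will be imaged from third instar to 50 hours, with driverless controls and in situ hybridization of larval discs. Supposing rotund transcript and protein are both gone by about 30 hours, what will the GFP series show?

GAL4 with ordinary GFP is well suited to showing where a gene is or has been active, because amplification and a stable fluorophore give a bright mark. Using it to time a shutoff requires the reporter to disappear quickly, through degradation or dilution by growth and division. The pupal antenna offers little of either. Its precursors finish dividing at about 22 hours, so their descendants retain whatever GFP they inherit or subsequently make.

The delay has two stages. Existing GAL4 continues to drive transcription for some hours after the rotund enhancers fall silent, and GFP then decays with a half-life of very roughly a day. Even if all synthesis stopped at 30 hours, about three quarters would remain at 40 hours and over half at 50. Falling to a tenth by 40 hours would require a half-life near three hours, far shorter than expected for standard GFP.

The planned controls would not expose this. Driverless animals measure background and leaky expression, while larval in situ hybridization confirms the pattern when the gene is on. Neither tests whether the reporter turns off with it.

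The series will most likely show GFP from the larval disc through the precursor divisions and still clearly present at 40 to 50 hours, perhaps fading, in neurons descended from Rotund-positive cells. It would thus falsely suggest that Rotund overlaps receptor onset, although it disappeared 10 to 20 hours earlier. The endpoint should instead be measured by in situ hybridization of pupal antennae, together with an antibody or endogenously tagged Rotund, at roughly 20, 25, 30, 40 and 50 hours. Destabilized GFP would shorten the lag but would leave the contribution from persistent GAL4.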